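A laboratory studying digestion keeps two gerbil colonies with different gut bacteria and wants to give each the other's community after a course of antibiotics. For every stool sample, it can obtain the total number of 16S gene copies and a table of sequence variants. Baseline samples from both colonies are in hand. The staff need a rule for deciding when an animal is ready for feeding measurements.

Judge readiness by donor variants gained and native variants lost, piloting each direction for four weeks. Total load is T = D + N, the sum of donor-derived and native bacteria. Survivors can restore N while D stays zero, so normal T proves nothing about engraftment. Swapping colonies changes the resident competitors, and gavage may succeed only one way. Delivery affects how quickly D becomes donor-like: depleted Jackson mice need about a day when individually paired with Taconic donors, but a week after faecal or caecal gavage. Check those timings in gerbils, without presuming that co-housing rescues a failed direction.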